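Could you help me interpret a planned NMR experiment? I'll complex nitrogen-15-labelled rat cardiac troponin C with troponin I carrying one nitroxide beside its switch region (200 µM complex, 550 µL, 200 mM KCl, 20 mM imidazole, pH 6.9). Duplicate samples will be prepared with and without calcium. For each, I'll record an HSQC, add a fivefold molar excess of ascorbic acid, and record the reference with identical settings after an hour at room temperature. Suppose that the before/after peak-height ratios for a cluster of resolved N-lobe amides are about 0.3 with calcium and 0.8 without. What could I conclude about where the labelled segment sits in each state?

You could conclude that the labelled segment lies close to that N-lobe patch with calcium, and is farther away or visits it much less often without calcium. That fits the switch region binding the calcium-loaded N-lobe and being released when calcium leaves.

Nitroxide broadening falls with the sixth power of distance. For a complex this size, 0.3 suggests very roughly 15 Å from label to amide, and 0.8 roughly 20 Å or more, depending on linewidths and correlation time. Close approaches dominate the average, so 0.8 could also reflect a mobile segment making occasional contact.

I did wonder whether 1 mM ascorbate would finish the reduction in an hour, since five-membered nitroxides react fairly slowly. Any surviving radical would weaken the reference peaks and push the ratios towards one, so it cannot create the strong effect seen with calcium. Both samples also receive the same treatment. If only half the label were reduced in each, the true ratios would be roughly 0.18 and 0.67, giving somewhat shorter distances but the same contrast. To turn a true 0.3 into 0.8, about nine-tenths of the radical would have to survive in the calcium-free sample alone, which is implausible for an exposed label in matched buffer.

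Map the affected amides onto the N-lobe structure to locate the contact. If they border the hydrophobic cleft, that supports calcium-dependent docking of the switch region there.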